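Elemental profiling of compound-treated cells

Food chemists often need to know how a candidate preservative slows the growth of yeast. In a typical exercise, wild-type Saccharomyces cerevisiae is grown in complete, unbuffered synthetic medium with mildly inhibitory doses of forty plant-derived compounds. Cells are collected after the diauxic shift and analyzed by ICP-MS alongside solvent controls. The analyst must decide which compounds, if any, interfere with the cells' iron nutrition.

Budding yeast can have impaired iron uptake and still contain a normal amount of iron. Its copper, cobalt, manganese and zinc may be equally unremarkable, leaving increased molybdenum, an element it does not require, as the only visible change. Restricting iron or copper also raises Mo in wild type. An analyst who demands a fall in iron may thus overlook an active compound. Because Fe or Cu does decline in some circumstances, all three elements are examined.

Begin with validation, since the Mo-only profile is thinly documented and its extension to compounds is an assumption. The medium must provide enough molybdate for cellular measurement. Include iron-limited cells and deletions of FET3, FTR1 and CTR1, confirm that Mo rises with the chosen harvest and washes, and inspect their Fe and Cu.

Next, prepare four cultures per treatment. Determine Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, together with Co and Cd where supplied. Correct for biomass and plate, and calculate

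Z = (treatment value − solvent-control median) / robust standard deviation.

Retain any treatment with Mo above roughly 3.5, or with Fe or Cu below −3.5. Refine these limits using control recovery and the false discovery rate.

Interpret elevated Mo first as possible iron deficiency, remembering that high-affinity iron uptake depends on copper. The principal alternative is mitochondrial injury, suggested by simultaneous losses of K and Mn. Losses of Mg, P and Co suggest impaired vacuolar ATPase function.

Finally, test iron status before considering molybdate or sulfate transport. Measure chelator sensitivity and iron-regulon induction, and ask whether extra iron or copper restores growth and normal Mo. Assess respiration on glycerol with and without supplementation, and record spent-medium pH, since acidity may influence molybdate binding to cell walls.

Mo only nominates candidates. Mitochondrial or transcriptional disturbances can raise it alone, and many iron disturbances leave it unchanged. It cannot be assumed to work in buffered or iron-poor media, or in spoilage organisms that use molybdenum.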